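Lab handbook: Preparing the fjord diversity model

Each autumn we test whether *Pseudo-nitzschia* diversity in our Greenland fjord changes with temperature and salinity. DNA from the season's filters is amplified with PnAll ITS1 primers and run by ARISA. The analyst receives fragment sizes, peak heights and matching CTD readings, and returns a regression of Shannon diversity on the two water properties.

1. Correct sizes against sequenced products, keeping 1 bp bins, because offsets vary between instruments.
2. Identify peaks before calculating anything. Accept *P. pungens* (142 bp), *P. obtusa* (147), *P. seriata* (150 and 151, pooled, with *P. australis* also at 150), *P. delicatissima* (168), *P. arctica* (178) and *P. granii* (180). These sizes are Alaskan, so verify them locally by sequencing.
3. Exclude 190 bp, which matters most. PnAll also amplifies *Fragilariopsis oceanica*, whose product passes a size filter. It favors cold, salty water, so counting it can create the very relationship you are testing.
4. Leave other peaks unassigned, since they may belong to other genera. Report these and *F. oceanica* separately as shares of total signal.
5. Calculate p = target height / summed target heights, then H = −Σ p ln p. Without targets, richness is zero and H is undefined. These proportions describe amplified copies and have not been validated against cell counts.
6. Fit the regression, then refit with unassigned peaks included. Sequence any that alter the conclusion.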